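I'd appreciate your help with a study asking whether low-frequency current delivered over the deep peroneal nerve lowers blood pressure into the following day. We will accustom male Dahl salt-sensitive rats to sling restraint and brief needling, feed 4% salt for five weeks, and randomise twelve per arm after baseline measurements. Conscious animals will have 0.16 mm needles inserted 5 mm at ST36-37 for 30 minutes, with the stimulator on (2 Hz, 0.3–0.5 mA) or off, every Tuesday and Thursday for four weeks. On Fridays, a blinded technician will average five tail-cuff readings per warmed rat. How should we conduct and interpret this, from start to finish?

Let's begin with what separates the arms. Both get salt, restraint and needles, so we are isolating the effect of current. Any effect of needling alone is shared, which suits our question.

Could stress distort the comparison? Restraint and warming affect tail-cuff readings, but to mislead us they would have to act differently between arms a day after treatment. With habituated rats, mild current and identical handling, a large difference is unlikely. Could stimulation simply alter tail blood flow? Immediate effects of twitching or vasomotor changes should have faded by Friday, and standard warming further limits that concern.

We can therefore run the study as planned. We accustom the rats to the cuff as well as the sling, confirm hypertension after five weeks of salt, record baselines and randomise, keeping the diet constant. At each session we place needles identically and, in the active arm, set the current within 0.3–0.5 mA to give a slight paw twitch without struggling. On Fridays we measure about 24 hours after treatment, at a consistent time and temperature, rejecting movement artefacts by a preset rule. Each rat's five readings give one weekly systolic value, and we compare the arms over four weeks, adjusting for baseline.

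Lower pressure in stimulated rats, whether an actual fall or a slower rise, would show that repeated stimulation at this site has an antihypertensive effect present the following day, beyond needling alone. Similar pressures would argue against a sizeable next-day benefit from this regimen.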